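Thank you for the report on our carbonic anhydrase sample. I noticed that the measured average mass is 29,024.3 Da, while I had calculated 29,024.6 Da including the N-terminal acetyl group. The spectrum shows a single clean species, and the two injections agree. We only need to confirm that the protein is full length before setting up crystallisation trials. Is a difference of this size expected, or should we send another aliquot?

Yes, a difference of this size is expected, and there is no need to send another aliquot. The 0.3 Da gap is about 10 ppm, well within the roughly 1 Da normally accepted for an average mass at 29 kDa. Even the choice of atomic weight table can shift the calculated value by a few tenths of a dalton.

Losing just one residue would lower the mass by at least 57 Da, and a missing acetyl group by 42 Da. Your result, with a single species in both injections, therefore supports the full-length, acetylated protein. The catalytic zinc is lost under the usual denaturing conditions, so its absence from this mass is also normal.

Please go ahead with the crystallisation trials, and good luck with them.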